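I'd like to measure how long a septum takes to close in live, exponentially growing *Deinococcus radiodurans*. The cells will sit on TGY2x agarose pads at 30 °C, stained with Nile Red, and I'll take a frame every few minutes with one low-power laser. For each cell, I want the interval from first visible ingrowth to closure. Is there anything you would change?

Your design suits the question. Septa can go unseen in this organism when a 30-minute pulse of the wall probe BADA is used to find them, and imaging repeatedly with two lasers can arrest growth. You are using a membrane dye that shows septa, with a single gentle laser, so neither concern calls for a change.

Set the power as low as you can while still seeing the advancing septal edges, and keep the temperature and frame interval constant. Record for long enough to cover a cell cycle, roughly 130 minutes, and confirm as usual that cells keep enlarging and dividing.

For each septum whose start you capture, note the first frame with ingrowth and the first with a continuous partition. Subtract the two times, remembering that the frame interval limits your precision. Flag any still open at the end as incomplete.

Nile Red does not report wall synthesis, but your interval doesn't depend on that. Go ahead with the single-dye movies.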